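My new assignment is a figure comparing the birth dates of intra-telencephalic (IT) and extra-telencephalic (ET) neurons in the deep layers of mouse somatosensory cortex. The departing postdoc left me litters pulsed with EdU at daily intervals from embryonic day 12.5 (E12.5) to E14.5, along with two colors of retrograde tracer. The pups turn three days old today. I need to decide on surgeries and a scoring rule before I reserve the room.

Most people would put a little tracer into the internal capsule and call every unlabeled neuron IT. If I did that, I would mainly capture E13.5 neurons and miss nearly all the E12.5 ones. Those older cells lack callosal labeling too, and may be a TLE4-positive layer 6 population. My figure would show a false early IT wave preceding ET production.

So I should label IT cells directly, through the callosal axons that many keep only briefly. That puts surgery two days from now, on postnatal day 5. I will saturate the tract at two sites with about 460 nl each of 0.5% cholera toxin B, first checking confinement in a pilot pup after two hours.

On day 10, I will score the opposite hemisphere, keeping brains with most upper-layer neurons and roughly 30% of layers 5B and 6 labeled. My IT fraction is callosally labeled excitatory EdU cells over all excitatory EdU cells, by layer and pulse date. Deep filling may be incomplete, so negatives are presumptive ET. The second color goes subcortically in some pups, letting me list double negatives separately and stain them for TLE4.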